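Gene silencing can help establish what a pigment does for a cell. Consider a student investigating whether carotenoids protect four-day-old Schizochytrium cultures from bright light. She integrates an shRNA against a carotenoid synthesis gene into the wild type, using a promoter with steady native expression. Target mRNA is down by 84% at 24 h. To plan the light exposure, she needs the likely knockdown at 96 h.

An early reading tends to overstate late repression in this organism. Silencing wanes despite a steady promoter, possibly because the cells lack the amplifying enzyme RNA-dependent RNA polymerase. Adding that enzyme restores about 20% at 96 h, which offers a provisional correction: subtract 20 percentage points from the early value, or divide it by 1.2 if the gain is read as relative. The student should therefore plan around 64–70%. Because the direction is better established than the amount, she should also measure the transcript against the parent on the day of exposure.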